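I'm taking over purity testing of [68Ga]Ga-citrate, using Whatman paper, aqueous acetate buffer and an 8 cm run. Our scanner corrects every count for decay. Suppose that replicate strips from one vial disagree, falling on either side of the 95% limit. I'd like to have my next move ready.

The 68-minute half-life is everyone's first suspect, but the scanner already allows for it. What bothers me is that I define product solely by where it lands, so anything landing alongside is added to it. Fluorescent impurities do this in DNA-labelling gels, riding with the DNA and inflating its apparent label.

My candidate is free gallium, which on paper in acetate can appear at Rf 0.95, under the citrate, as well as at 0.2. I don't know that this would explain scatter, but it could make even my lowest reading too high. Averaging or moving the integration windows wouldn't help.

Not every lab sees the split, so I'll run generator eluate on both paper and iTLC-SG, using 0.1 M sodium acetate with 0.1 M acetic acid. On iTLC-SG it should give a single peak near 0.1, against 0.9 for product. If so, I'll move the assay there, adding an acid-citrate-dextrose strip to read colloid at the origin.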